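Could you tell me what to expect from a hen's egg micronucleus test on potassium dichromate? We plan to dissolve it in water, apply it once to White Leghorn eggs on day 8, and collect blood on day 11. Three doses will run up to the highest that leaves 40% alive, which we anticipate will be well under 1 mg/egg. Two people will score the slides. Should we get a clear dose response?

Your upper dose is being chosen by mortality, while your readout is something else. Killing and chromosome damage needn't begin at the same exposure, and where killing comes first, an assay runs out of living subjects before its signal rises.

Dichromate is often missed in day-8 embryos in just this way. You may well see flat counts alongside perfectly acceptable controls, and be tempted to call a genotoxin negative.

If you get strong toxicity below 1 mg/egg and no rise in micronuclei, withhold that verdict and retest with one application on day 9. Embryos then tolerate about twice as much dichromate, and it is detected. The reason is unknown, and experience with other compounds is slim. Three daily applications may deliver more in total, but have no demonstrated advantage for detection.

Establish your own day-9 limit with a fresh range-finder extending past ten times the day-8 one. Then test at least three doses up to the new limit, with solvent and positive controls and up to 18 eggs in toxic groups. Keep blood collection on day 11, scoring 1,000 erythrocytes from each of six viable eggs per group.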